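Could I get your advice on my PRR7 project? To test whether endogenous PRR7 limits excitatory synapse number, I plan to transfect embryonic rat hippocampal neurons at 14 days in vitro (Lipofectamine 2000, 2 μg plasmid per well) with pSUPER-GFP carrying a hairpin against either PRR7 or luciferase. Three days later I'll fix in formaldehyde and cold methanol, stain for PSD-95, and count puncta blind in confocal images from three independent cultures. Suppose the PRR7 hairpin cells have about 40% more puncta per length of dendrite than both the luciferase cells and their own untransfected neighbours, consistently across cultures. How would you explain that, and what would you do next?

I'd trace that 40% from the hairpin to the final count. The hairpin becomes a guide RNA that should deplete PRR7, but it could also silence transcripts sharing its seed match. The luciferase hairpin controls for transfection and load on the RNAi machinery, though not for those targets. A gain in puncta is harder to produce accidentally than a loss, so this is my less likely explanation, but a single hairpin leaves it open. Any PRR7 surviving the three days, or supplied by neighbouring cells, would tend to shrink the effect.

Next, PSD-95 can sit at synapses, in nonsynaptic clusters or in a diffuse pool. Formaldehyde and methanol preserve the clusters well, while some soluble protein and GFP fluorescence may be lost. That treatment is shared by neighbouring cells, and anti-GFP staining recovers the outline. At thresholding, dim clusters get left behind, so brighter existing synapses could pass for new ones. That could contribute, but to explain everything, nearly 30% of the puncta counted after knockdown would have to be undetectable in controls, which seems high for a good stain.

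Finally, the count is divided by length. Dendrites would have to shorten by about 30% while keeping every synapse, which is unlikely in three days in healthy neurons of this age. The untransfected neighbours also rule out the luciferase hairpin simply depressing the baseline.

My reading is that endogenous PRR7 probably does limit excitatory synapse density, acting at least partly in the neuron that makes it, though these counts can't separate increased formation from reduced removal. Next I'd confirm knockdown, repeat with a second hairpin, and rescue with hairpin-resistant PRR7 at near-endogenous levels. I'd then count PSD-95 puncta apposed to VGLUT1 and record miniature EPSCs, expecting a higher frequency if the extra synapses are functional.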